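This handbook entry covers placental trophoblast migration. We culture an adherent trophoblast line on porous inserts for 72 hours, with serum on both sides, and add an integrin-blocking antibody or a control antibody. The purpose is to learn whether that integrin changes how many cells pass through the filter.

Most people would just stain the underside, but cells that cross and lose their hold escape that count, making the antibody look inhibitory.

1. Keep the lower wells, because detached cells collect there.
2. Count the underside and floor, multiplying each field mean by surface area over field area, since the surfaces differ in size.
3. Pellet the lower medium and count viable cells, since some have not settled.
4. Compare the sum of all three. A steady sum with fewer underside cells suggests weaker anchoring with unchanged crossing, provided growth and survival match.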